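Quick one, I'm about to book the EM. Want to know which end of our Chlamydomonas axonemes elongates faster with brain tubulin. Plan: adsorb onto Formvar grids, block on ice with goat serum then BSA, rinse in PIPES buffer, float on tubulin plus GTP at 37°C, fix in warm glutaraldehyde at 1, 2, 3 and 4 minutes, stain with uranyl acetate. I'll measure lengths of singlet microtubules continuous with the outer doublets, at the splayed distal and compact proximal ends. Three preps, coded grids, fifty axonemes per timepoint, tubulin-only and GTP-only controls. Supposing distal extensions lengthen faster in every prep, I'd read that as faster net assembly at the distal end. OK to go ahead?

I'm asking what could make distal extensions seem to grow faster while both controls stayed clean. Misidentifying the ends would do it, especially if extension length were used to assign them. Here, though, splayed versus compact morphology gives an independent marker. Spontaneously nucleated microtubules could land near a tip, but requiring continuity with an outer doublet largely excludes them, along with protruding central-pair microtubules. Native distal A-tubule singlets could add to the measured length, but they would contribute a starting offset rather than an increase over time.

The blocking step deserves a thought because serum can carry calcium, proteases and tubulin-binding proteins. However, exposure is on ice and is followed by BSA and a PIPES rinse before tubulin arrives. Axonemal doublets tolerate cold, and residual inhibitor would more plausibly reduce growth overall than create a consistent distal advantage. A cold grid may delay assembly briefly, but both ends warm together.

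Could proximal extensions be selectively lost or delayed? Warm glutaraldehyde guards against disassembly during fixation, and breakage during staining should affect long extensions most, tending to shrink a distal lead. The compact end might initiate fewer microtubules or start later, but you are measuring lengths at four times, which helps separate elongation from the number of extensions or a head start. Both ends share the same tubulin pool, and diffusion over an axoneme's length takes roughly seconds, so unequal supply is unlikely. Fixed samples cannot separate growth from intervening shortening, but your wording of net assembly already allows for that.

None of these risks looks strong enough to justify a change, so I'd book the EM and go ahead as planned. If distal lengths rise faster in every preparation, I'd be quite confident in reading that as faster net assembly at the distal end under these conditions, consistent with it being the plus end.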